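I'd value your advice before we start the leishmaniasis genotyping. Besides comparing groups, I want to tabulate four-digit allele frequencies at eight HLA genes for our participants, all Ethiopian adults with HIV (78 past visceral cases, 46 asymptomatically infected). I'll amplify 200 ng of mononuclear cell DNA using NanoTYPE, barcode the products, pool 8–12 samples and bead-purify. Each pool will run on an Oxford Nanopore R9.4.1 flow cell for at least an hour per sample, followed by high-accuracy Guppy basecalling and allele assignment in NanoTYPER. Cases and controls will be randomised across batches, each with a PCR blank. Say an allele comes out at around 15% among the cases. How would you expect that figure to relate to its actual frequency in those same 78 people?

Your 78 cases carry 156 copies of each gene, so 15% means about 23 copies, and each miscall moves the figure by about 0.6 percentage points. Since you're asking about those same people, I only need to consider typing error.

My first thought is that R9.4.1 errors could confuse similar alleles. Randomising batches wouldn't cancel a consistent miscall in an absolute frequency. However, an hour per sample should give deep coverage that averages out random errors, and residual homopolymer errors seldom change a four-digit assignment. Shifting 15% to 10% or 20% would take about eight errors in one direction, which seems unlikely.

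I also wonder how Ethiopian alleles differ from those behind the primers and reference database. A primer mismatch could make a heterozygote look homozygous, and a novel allele could be assigned to its nearest known relative. But common African alleles are largely catalogued at this resolution, and much of the remaining novelty is noncoding, so I'd expect only occasional affected calls.

I'd therefore expect the actual frequency in those 78 people to be very close to 15%, roughly within one or two percentage points, with no predictable direction of bias. I'd proceed as planned, with the usual review of flagged or imbalanced calls.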